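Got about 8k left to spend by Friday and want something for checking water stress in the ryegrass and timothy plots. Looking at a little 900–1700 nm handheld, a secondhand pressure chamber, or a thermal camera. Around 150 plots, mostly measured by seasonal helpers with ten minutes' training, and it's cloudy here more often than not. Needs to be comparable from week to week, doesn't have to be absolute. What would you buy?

I'd buy the 900–1700 nm handheld, provided it has its own lamp and measures in contact with the leaf. It works regardless of cloud, helpers can learn it quickly, and 150 plots is about a day's work. The catch is that it tracks leaf water content, which changes little in early stress, so it will pick up moderate or severe drought much better than the onset.

Before paying, ask for a return period, raw spectra export and a window small enough for your ryegrass to cover. Keep some money for a white reference, a stable check tile and a simple holder that keeps blades side by side over a black backing. Gaps and overlaps can easily swamp the water signal.

Scan the youngest fully expanded leaves at mid-blade, about five readings per plot, always on the same face and with dry surfaces. Show helpers how to find that face, since even sides that look alike may give different water readings. Keep to the same hours, say 11 to 3, take a white reference every 10 to 15 minutes, and read the tile daily. Give helpers whole blocks, never separate treatments. The ratio of reflectance at 1300 to 1450 nm is a sensible starting index. Analyse the species separately and, if possible, against a few watered plots, because cutting and regrowth also move the readings.

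As soon as it arrives, scan and weigh about 20 samples of each grass as they dry on the bench. If it can't distinguish fully hydrated leaves from those that have lost about a tenth of their water, send it back. Weighed relative water content on a subset of plots is your cheap fallback.

The pressure chamber is the better buy if detecting mild stress matters most and one practised person can measure 20 or 30 plots before dawn. It's too slow and operator dependent for your full round. I'd choose thermal only if you could wait for clear, calm days, since cloud shrinks the temperature differences and shifts them between plots.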